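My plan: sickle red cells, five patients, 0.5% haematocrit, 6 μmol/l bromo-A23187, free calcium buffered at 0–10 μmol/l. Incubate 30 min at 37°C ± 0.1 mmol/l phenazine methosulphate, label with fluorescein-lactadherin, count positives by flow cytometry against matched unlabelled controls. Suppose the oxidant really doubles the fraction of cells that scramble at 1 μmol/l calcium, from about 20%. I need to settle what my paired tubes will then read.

Calcium-loaded red cells shed phosphatidylserine-rich microvesicles, and an oxidant could increase that loss. However, the readout is the fraction of cells above a gate, so shedding matters only if it strips a scrambled cell until it looks negative. A red cell holds roughly tens of millions of phosphatidylserine molecules, and lactadherin needs only a small share of them exposed. Vesiculation over 30 minutes removes a modest part of the membrane, while the active scramblase keeps supplying the outer leaflet from the inner one. Positive cells might become slightly dimmer, but they will still be counted. The matched unlabelled controls allow for any background fluorescence from the oxidant.

At 1 μmol/l calcium, the paired tubes should therefore read about 20% positive without phenazine methosulphate and about 40% with it. Individual patients will scatter around those values, so I will compare each treated tube with its own control. Forty per cent leaves ample room below saturation, and the doubling should appear essentially at full size.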